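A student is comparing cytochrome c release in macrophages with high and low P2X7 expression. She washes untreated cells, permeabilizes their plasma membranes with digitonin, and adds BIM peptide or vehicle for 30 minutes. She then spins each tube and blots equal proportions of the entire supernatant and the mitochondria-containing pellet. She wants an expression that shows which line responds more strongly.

Start with a total amount T of cytochrome c in the mitochondria. If a fraction f escapes, the pellet retains M = (1 − f)T. If an amount V of the escaped protein is discarded before measurement, the soluble signal is C = fT − V. It follows that C/(C + M) = (fT − V)/(T − V), which underestimates partial release whenever V is positive.

That loss matters when intact cells spend hours shedding microvesicles into medium that is later thrown away. Lines with different P2X7 activity may export different amounts, so one would then collect the vesicles and compare mitochondrial depletion.

These cells, however, were permeabilized before release began, and all the surrounding liquid was kept. Escaping protein diffuses straight into the sampled supernatant. Thus V is zero, and the expression reduces to f = C/(C + M).

She should calculate this ordinary ratio for each tube, subtract each line's vehicle value, and report the difference between lines with a confidence interval across independent preparations.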